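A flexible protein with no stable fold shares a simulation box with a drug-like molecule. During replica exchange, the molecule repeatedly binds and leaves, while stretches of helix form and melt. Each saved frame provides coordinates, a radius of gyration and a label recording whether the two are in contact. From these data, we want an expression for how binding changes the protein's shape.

Let B, U and A be mean radii for bound frames, unbound frames and a separate ligand-free run. Then B − U = (B − A) − (U − A).

At equilibrium in a large box, U = A. In practice, binding may drain compact conformations from the unbound set, and U can exceed A by around 1 Å despite apparent convergence, mimicking compaction. This offset is not established generally, so simulate the protein alone under matching conditions and report both bracketed terms.

Means also hide redistribution, so compare bound and ligand-free populations of jointly compact and helical frames.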